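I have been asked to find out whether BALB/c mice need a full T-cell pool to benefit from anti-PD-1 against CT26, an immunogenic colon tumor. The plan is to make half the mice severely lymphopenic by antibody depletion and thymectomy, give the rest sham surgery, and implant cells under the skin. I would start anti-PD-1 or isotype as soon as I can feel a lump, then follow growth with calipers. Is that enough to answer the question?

I should pilot several starting sizes in intact mice, from just palpable through 100–200 mm³, and compare hosts at the largest that responds. With tiny MC38 tumors in C57BL/6 mice, anti-PD-1 can work despite severe lymphopenia. I cannot assume that for CT26, but it is a risk, so equal responses under my present plan would not show that the deficit never matters.

Simply waiting for big tumors is no safer, because I learn little if neither host responds. Laboratories get different results with antibody alone against larger tumors, so I need my own pilot, with isotype controls and one implantation site.

If antibody alone reproducibly separates the hosts, I will keep it. If both benefit equally, I need a harder challenge. If advanced tumors resist even in controls, I will try local radiation and cisplatin first. That can separate hosts bearing subcutaneous MC38 or B16F10, but needs checking in CT26. I would continue only if shams clearly benefited from anti-PD-1, and conclude only about blockade after chemoradiotherapy. I will book the size pilot first.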